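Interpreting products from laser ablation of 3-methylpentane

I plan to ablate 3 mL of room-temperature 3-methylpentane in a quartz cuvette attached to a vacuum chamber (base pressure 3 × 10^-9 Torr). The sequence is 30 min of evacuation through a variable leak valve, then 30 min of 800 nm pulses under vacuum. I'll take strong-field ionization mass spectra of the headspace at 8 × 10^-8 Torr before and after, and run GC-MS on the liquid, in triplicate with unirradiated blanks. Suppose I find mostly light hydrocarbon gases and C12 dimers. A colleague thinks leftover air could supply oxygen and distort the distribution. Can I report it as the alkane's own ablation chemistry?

Let's start with what our instruments respond to. The headspace spectrum counts ions made by the probe laser, which also fragments intact 3-methylpentane into small hydrocarbon ions. We could therefore see apparent light products with no ablation at all, while nitrogen and CO share m/z 28 with ethylene. Our before spectra and blanks handle most of this, provided we assign products from increases over the parent fragmentation pattern. GC separates molecules before ionizing them, so dimers absent from the blanks are real products.

Now let's size up the oxygen. Air-saturated alkane holds roughly 10 micromoles in 3 mL, and a small headspace adds a few tens more, enough to matter if it stayed. The low chamber pressure tells us little about the cuvette side of the valve. However, this liquid has a vapour pressure near 190 Torr, and evaporating just 0.1 mL produces roughly 75 mL of vapour to sweep air out. With the valve open enough to pump appreciably, we should remove most of it. If it were too tight, our before spectrum would show air at m/z 28 and 32.

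What would we see if oxygen were steering the chemistry? It traps alkyl radicals at nearly the diffusion limit, diverting them from dimers into peroxides, C6 alcohols and ketones. GC-MS readily detects those alcohols and ketones, so substantial diversion would be hard to hide. Oxygen offers no plausible way to counterfeit a mixture dominated by hydrocarbons, whereas C–C cleavage and hexyl radical recombination explain it directly.

So yes, with that result we can report the light gases and C12 dimers as the alkane's own ablation chemistry. We should show your colleague the initial m/z 32 signal and the oxygenate level relative to the dimers, describing the liquid as vacuum-degassed. Trace oxygenates would not change that conclusion.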